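A hasty reader, seeing two yeast strains grow equally on a gene that must be spliced, would call their splicing equal. But growth takes very little spliced product. A mutant can make far less and still thrive, until a harder-to-splice construct pushes it below what it needs.

Platelets likewise keep their spread shape when a myosin inhibitor has removed about half their pulling force, probably because shape demands little of that motor. In both cases, the visible result is complete long before the activity behind it is.

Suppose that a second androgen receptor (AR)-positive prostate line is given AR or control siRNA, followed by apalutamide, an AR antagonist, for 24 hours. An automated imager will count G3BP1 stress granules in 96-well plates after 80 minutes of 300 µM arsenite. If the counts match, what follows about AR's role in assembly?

Granules here correspond to colonies or spread platelets, and heavy arsenite to the easily spliced construct. A match would show that assembly is possible, while leaving a supporting role for AR open.

That suspicion has a specific basis. Enzalutamide sensitizes AR-positive cells to about 20 µM arsenite, which is inactive alone. Knockdown delays this response at 30–60 minutes, with recovery around 75. Above 100 µM, general stress probably swamps the contribution.

These figures come from one line, so calibrate the new line and drug. Test 0, 10, 20, 50 and 100 µM, and select the lowest dose producing clear granules with antagonist and background levels with vehicle. Compare the siRNAs under that combination at 30, 60 and 75 minutes, looking for a temporary gap.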